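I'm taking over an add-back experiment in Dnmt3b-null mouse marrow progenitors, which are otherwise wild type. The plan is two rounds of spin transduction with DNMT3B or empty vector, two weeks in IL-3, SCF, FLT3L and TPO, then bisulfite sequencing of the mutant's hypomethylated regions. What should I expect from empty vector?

I'm supplying an activity to cells that make a close equivalent. Wherever that happens, the control may respond before anything is added. Maltose-binding protein from mammalian cells comes to mind: it can emerge already clamped shut, probably on a host ligand, so maltose appears to do nothing.

My cells still have DNMT3A. If it fills in some missing methylation, I'll overrate the add-back against fresh marrow, yet see a disappointing gain over empty vector.

And Dnmt3b-null progenitors do partly remethylate in this culture, probably because it keeps DNMT3A high, while Dnmt3a-null cells hardly shift. So I expect a rise. Its size is poorly known, so I'll pencil in a quarter to half of the distance to wild type until I have a full-length empty-vector pilot. I'll budget for half, meaning about fourfold more replicates, and measure rescue from controls harvested on the same day.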